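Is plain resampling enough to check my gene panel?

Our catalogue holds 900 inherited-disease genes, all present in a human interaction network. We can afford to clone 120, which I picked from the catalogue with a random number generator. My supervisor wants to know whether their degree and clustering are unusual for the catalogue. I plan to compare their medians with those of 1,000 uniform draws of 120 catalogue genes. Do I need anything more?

Your plan is right. Uniform draws mislead when you compare disease genes with other genes, because disease genes gather in functions that have their own network positions. That comparison needs non-disease sets swapped gene by gene until their functional composition matches.

Your panel, however, came from a random number generator applied to the very catalogue you are resampling. Nothing steered it toward any function, and your draws reproduce its selection exactly. Run them, and see whether the panel's medians fall within the central 95% of the resampled medians.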